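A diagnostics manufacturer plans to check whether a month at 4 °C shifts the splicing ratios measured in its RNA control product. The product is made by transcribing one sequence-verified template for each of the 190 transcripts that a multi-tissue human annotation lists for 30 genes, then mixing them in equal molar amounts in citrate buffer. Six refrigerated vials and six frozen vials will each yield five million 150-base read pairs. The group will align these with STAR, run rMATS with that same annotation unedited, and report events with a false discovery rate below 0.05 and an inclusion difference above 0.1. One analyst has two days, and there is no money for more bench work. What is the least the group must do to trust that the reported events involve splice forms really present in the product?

Could the annotation make me report splice forms that aren't there? That is a real concern in tissue, which expresses only some of the listed isoforms. Here, however, all 190 transcripts were made from verified templates and added to the mixture. For these 30 genes the annotation is the ingredient list, so pruning it would gain nothing.

Could some forms be too scarce to measure? Five million pairs divided by 190 is about 26,000 pairs per transcript. Assuming a 3,000-base transcript, 300 sequenced bases per pair give 26,000 × 300 / 3,000, or 2,600-fold coverage. A transcript recovered ten times less efficiently would still be well covered, so I see no need for an expression filter.

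Would I need long reads or RT-PCR to show that the exons belong together? No, because the template sequences already establish that. Degradation in the refrigerator could change coverage and shift a measured ratio, but that is the kind of instability the study is meant to detect, and the forms involved would still be real.

Can the software report anything outside the ingredient list? It can. Even with novel splice site detection off, rMATS can build events from unannotated junctions between known exons, which could arise from template switching or misalignment. Reads might also be misassigned to related genes. I doubt either would often produce a difference above 0.1 across six vials per group, and both are easy to recognize in the output.

So what is the least I would do? I would run the analysis as planned and, when tabulating the hits, keep those in the 30 genes whose two forms match the listed transcripts. That lookup fits easily within two days. I expect it to remove few or no events, and I am highly confident that the remainder will involve forms really in the product, with no further bench work.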